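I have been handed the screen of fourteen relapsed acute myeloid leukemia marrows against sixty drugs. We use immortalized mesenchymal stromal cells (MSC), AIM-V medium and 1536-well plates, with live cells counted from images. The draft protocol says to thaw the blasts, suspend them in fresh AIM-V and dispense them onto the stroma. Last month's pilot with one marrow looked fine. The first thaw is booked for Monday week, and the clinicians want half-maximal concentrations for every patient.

The line I need to change is the one about fresh AIM-V. Blasts added that way can make healthy stroma come loose, with holes within a day and then mixed clumps that the software cannot segment. I would get erratic counts and unreliable potencies. Myeloid samples may be especially prone, and the pilot settles nothing, because even vials from one patient can differ. I will suspend every sample in MSC-conditioned medium, which means starting almost a week early.

On the preceding Tuesday, I will seed separate MSC dishes in growth medium. On Friday, at about 70% confluence, I will rinse them with PBS and switch to AIM-V. On Sunday, I will seed 900 washed MSC per assay well in 4 µL of fresh AIM-V, so that no exchange is needed later.

On Monday, I will collect the three-day medium from the dishes, spin out loose MSC, and use the supernatant at once, undiluted, for the thawed blasts. I want 5,000 cells in 2 µL, which is 2.5 million per mL. That goes gently on top of the existing 4 µL, making one third conditioned medium. Beforehand, I should confirm that these cell numbers give us a continuous layer and separable nuclei. Drugs go in after 24 hours, in minimal volume, and I image on Friday, 72 hours later.

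I will look for holes and clumps before dosing and at readout, using coculture wells, since stroma alone stays intact. Low MSC counts or scattered vehicle replicates are further warnings. Some screens may still detach strongly, and I will repeat those.

The evidence is thin and the mechanism unknown, so I will split several marrows between fresh and conditioned medium. Where both layers hold, final viability and half-maximal concentrations should match as well as independent repeats do. A slight viability dip on day one would not worry me.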